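Can something be plentiful and still barely stain? Vaccine researchers meet this when they probe HIV envelope protein with antibodies against its receptor-binding site. A nearby sugar chain can shield that spot, so cells rich in the protein appear to carry little.

Biochemists meet it when testing proteins against lipids spotted on a membrane. Coating the membrane with blocker first can erase real binding, possibly because the bulky blocker hides the small lipid heads. Both assays report only what the probe can reach.

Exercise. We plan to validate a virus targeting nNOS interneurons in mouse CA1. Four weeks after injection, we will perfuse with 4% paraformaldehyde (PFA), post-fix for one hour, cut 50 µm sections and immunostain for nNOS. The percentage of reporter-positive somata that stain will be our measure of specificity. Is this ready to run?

Solution. Not yet, because the target is treated before the probe arrives, and anything that covers it will read as absence. Fixative crosslinks probably obstruct the nNOS antibody, as the sugar obstructs the envelope antibody. Routine 4% fixation can leave only about half the positives that light fixation reveals, making a specific virus look leaky.

The short post-fix cannot be assumed to prevent this. Lower the concentration too, using brief 1% PFA with no 4% perfusion. Pilot one, two and four hours of immersion at 4°C, beside a 4% comparison. Pyramidal cells will now stain, so don't use them as negative controls. Report the somatic percentage as a lower bound, since some cells stain only in their processes.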